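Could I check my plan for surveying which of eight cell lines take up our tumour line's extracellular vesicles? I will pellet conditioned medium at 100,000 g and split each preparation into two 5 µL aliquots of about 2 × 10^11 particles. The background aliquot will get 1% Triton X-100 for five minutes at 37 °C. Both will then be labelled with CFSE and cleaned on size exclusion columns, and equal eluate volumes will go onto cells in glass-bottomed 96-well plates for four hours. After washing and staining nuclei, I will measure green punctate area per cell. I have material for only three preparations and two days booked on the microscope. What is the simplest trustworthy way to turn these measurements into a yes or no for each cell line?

The obvious rule is to call a line positive when intact vesicles give more signal than the Triton aliquot. That works only if the background aliquot has really lost its vesicles.

Free dye and detergent carryover are lesser worries, because the columns should remove most of both. Labelled protein aggregates could persist, but those that resist detergent appear in both arms. Surface binding is harder to exclude, so image optical sections through the cell interior.

Is there enough detergent, though? Assuming 100 nm vesicles, each has about 4 × 3.14 × 50² = 31,400 nm² of surface. Two leaflets at 0.65 nm² per lipid give 2 × 31,400 / 0.65, or roughly 10^5 lipids. Your aliquot then holds 2 × 10^11 × 10^5 = 2 × 10^16 lipids, and dividing by 6 × 10^23 gives 33 nmol. Five microlitres of 1% Triton contains 50 µg, which at 625 g/mol is 80 nmol.

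That is only 80/33, or about 2.4 detergent molecules per lipid, which is marginal for cholesterol-rich membranes. The estimate is rough, but there is a real risk that surviving vesicles would be labelled, pass through the column and inflate your background, turning true positives into negatives.

I would dilute both aliquots to 100 µL before treatment, keeping Triton at 1% in the background arm, which supplies 100/5 = 20 times more detergent. Then average the wells for each preparation and call a line positive if the intact signal is at least twice its paired background in all three. That cutoff is a practical one, so report other lines as having no uptake detected, or as uncertain if preparations disagree. I am fairly confident this will identify strong uptake, but less so for weak uptake.

Before using your microscope days, confirm by particle counting that the first Triton eluate has lost most of its particles.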